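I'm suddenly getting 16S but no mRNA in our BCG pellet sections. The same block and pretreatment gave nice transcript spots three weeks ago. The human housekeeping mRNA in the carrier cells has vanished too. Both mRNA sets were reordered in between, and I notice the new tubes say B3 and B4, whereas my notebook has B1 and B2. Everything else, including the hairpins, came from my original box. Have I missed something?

Your new probes almost certainly don't match your hairpins. B1 to B4 are different HCR initiators, so B3 and B4 probes won't trigger B1 and B2 hairpins. That explains losing both mRNAs while the unchanged 16S still works.

- Order or borrow B3 and B4 hairpins (both h1 and h2) with your usual dyes and matching HCR version.
- If your 16S already uses B3 or B4, reorder the mRNA sets as B1 and B2 to keep the channels separate. Check the order confirmation, since a supplier error should get you replacements.
- To confirm, run any leftover old probe with your original hairpins beside the new probes on adjacent sections.

Keep the pretreatment as it is. If matched probes and hairpins still fail, cut fresh sections and replace your solutions to rule out RNA degradation.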